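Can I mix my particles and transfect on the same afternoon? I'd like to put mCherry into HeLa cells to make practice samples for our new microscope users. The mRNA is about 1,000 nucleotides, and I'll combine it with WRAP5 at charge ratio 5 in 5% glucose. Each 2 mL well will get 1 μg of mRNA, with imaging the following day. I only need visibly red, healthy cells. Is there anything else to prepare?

Membrane damage from freshly mixed WRAP5 particles depends on the dose. HeLa cells given 2 μg of mRNA per 2 mL well release about 20% or more of their lactate dehydrogenase, which reaches the cutoff for toxicity. People who need that dose may therefore consider keeping the mixed particles at 4 °C for a month. You are giving 1 μg, and fresh particles are nontoxic at that dose with your cells, charge ratio and mRNA length. You have no need for storage or an extra comparison.

Seed 220,000 cells per well the day before. For each well, dilute 1 μg of mRNA and 3 nmol (6.3 μg) of WRAP5 separately to 100 μL in 5% glucose. Pipette the mRNA into the peptide and let it stand for 30 minutes. Add the 200 μL to cells in 1,600 μL of serum-free DMEM. Serum lowers expression if present during uptake, so wait four hours before adding 200 μL of fetal bovine serum.

Go ahead with your afternoon transfection, and image 20 hours after adding the serum.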